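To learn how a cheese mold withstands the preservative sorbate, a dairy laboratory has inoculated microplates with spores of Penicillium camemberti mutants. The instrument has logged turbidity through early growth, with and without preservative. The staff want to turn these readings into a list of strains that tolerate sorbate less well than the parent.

Early turbidity combines germination and initial biomass production, whereas colony radius follows roughly rate × (time − delay) for days. Matching turbidity therefore need not imply matching extension. Such mismatches occur with furfural in Neurospora, though sorbate needs its own comparison. It follows that every mutant needs both agar and liquid tests, at zero, moderate and strong doses. Count germinated spores, record delays and fit radial slopes separately. Divide treated by untreated slope to cancel general slowness, then by the parent's ratio. Retain strains reproducibly below one, or sensitive on another measure.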